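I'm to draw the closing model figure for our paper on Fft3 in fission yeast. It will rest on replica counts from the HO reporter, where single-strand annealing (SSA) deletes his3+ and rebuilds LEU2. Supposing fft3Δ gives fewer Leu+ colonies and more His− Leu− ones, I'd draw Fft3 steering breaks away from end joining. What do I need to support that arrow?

I need junctions. In this mutant, most or all His− Leu− colonies contain the SSA product despite failing on the replica, so my arrow could depict a switch that never happened.

I'll purify 10–20 per strain from nonselective plates and sequence LEU2 and the cut site, including parental and Leu+ controls. Rebuilt LEU2 lacking the intervening DNA counts as SSA. Given representative picks, I'll multiply that fraction by all double negatives and add the result to the SSA tally. The arrow stays out unless actual end-joining junctions support it.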